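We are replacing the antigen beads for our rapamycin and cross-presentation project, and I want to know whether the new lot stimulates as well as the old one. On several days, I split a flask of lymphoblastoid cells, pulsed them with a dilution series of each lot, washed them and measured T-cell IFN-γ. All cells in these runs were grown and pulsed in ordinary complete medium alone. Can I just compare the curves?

Most people would overlay the dose-response curves, and that is right here. At subsaturating doses, calculate ln(new/old) within each day, and check whether the mean and its confidence interval fit your acceptable range.

Extra care is needed when presenting cells receive rapamycin, which can lower IFN-γ despite washing and normal-looking viability, uptake and MHC-I. Processing claims then require a difference from matched peptide that uptake cannot explain. Your cells saw only ordinary medium, so there is no drug effect to separate out. Go ahead with the direct comparison.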